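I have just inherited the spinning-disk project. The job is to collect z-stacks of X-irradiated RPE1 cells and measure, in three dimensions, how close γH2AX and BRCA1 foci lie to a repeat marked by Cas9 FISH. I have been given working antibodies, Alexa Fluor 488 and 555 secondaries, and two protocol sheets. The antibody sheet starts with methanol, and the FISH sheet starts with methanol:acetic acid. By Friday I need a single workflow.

My instinct is to do the harsh treatment first and spare the antibodies. That is backwards. The acid would remove histones before I had labeled them, and BRCA1 staining is acid-sensitive too. Better optics cannot find a missing antigen. Finished staining, however, withstands the acid, perhaps because the antibodies precipitate in place, though that is unproven.

So day one is cold methanol (5 minutes, −20°C), PBS, a 1% BSA block and primaries overnight at 4°C. Day two starts with secondaries for an hour at room temperature. After that come fresh, cold 1:1 methanol:acetic acid (20 minutes, −20°C), three PBS washes and FISH at 37°C. I will skip formaldehyde, since crosslinks would likely keep Cas9 out.

I expect similar numbers of foci, possibly with poorer contrast and lower measured overlap. I should therefore segment using post-FISH stacks and compare distances only among identically prepared samples.

Not every lab gets this result, and the evidence for RPE1 counts and BRCA1 is thin. For each antibody, I will check against methanol-only coverslips, including a low X-ray dose.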